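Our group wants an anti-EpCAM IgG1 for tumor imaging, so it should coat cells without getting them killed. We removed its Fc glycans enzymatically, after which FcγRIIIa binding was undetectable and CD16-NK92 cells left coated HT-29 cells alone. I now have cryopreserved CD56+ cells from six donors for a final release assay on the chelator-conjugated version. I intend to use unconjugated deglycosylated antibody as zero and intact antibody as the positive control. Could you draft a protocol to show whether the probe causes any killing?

The most important change is to use effectors plus targets without antibody as zero. Primary CD56+ cells are far more sensitive than NK92 cells, so both deglycosylated preparations could kill. Subtracting one from the other would then make an active probe look inert.

As a guide, expect deglycosylated trastuzumab to need about 200 times the parent's concentration and to reach around 40% of its lysis by 1 µg/ml. That guide rests on one antibody and one antigen-rich target, so measure your own as follows.

1. Thaw the effectors and rest them overnight. Use about five per target for three hours.
2. For every donor, titrate intact antibody, deglycosylated antibody and probe at the same concentrations. Begin with tenfold steps from 0.0001 to 1,000 ng/ml, going higher if imaging exposure will be higher. Drop uninformative low doses after a pilot.
3. Include the antibody-free baseline, spontaneous-release and maximum-release wells, and antibody-treated targets without effectors. Add F(ab')2 fragments or CD16 blockade to test Fc dependence.
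4. Compute specific lysis as 100 × (sample − spontaneous release)/(maximum − spontaneous release), and subtract that donor's baseline from all three curves.
5. Verify that the intact antibody reaches both plateaus and that the other two return to baseline at low doses.
6. Fit four-parameter logistic curves and compare log EC50 differences and maximum lysis ratios within donors. Where a curve is still ascending, give its top-dose lysis and the concentration shift at equal lysis instead.
7. If killing remains, test for incomplete digestion. About 0.5% glycosylated antibody could produce a shift of this size. Many weak Fc contacts acting together on a coated cell might also explain it, although that is unproven.

You can claim that the probe is silent in this assay only over the concentrations at which it matches the antibody-free wells with these donors' cells.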